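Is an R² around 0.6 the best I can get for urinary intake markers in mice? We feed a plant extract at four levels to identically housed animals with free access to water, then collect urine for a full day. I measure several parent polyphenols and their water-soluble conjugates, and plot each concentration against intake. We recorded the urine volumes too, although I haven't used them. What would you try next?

Full-day urine from uniformly housed animals probably has much of its dilution averaged out, so your scatter may mainly reflect absorption, metabolism and assay recovery. Multiplying by volume adds collection error. In rats, it can worsen most fits in a mixed panel, with even polar metabolites gaining just hundredths of R² or losing.

That evidence is thin and may not transfer to mice, so check each compound. Centre log concentration and log volume within intake groups, then regress the first on the second. Keep concentration unless the slope is below −0.5 and amount convincingly improves the intake fit.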